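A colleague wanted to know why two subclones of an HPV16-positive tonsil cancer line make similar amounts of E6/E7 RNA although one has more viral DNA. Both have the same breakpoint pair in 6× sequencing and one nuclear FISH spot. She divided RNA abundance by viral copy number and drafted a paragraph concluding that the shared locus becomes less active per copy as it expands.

The conclusion requires the extra copies to be at that locus, which has not been shown. They could lie in a silent, virus-only array whose two host junctions escaped sequencing and whose FISH signal was faint or merged. Even matching flanking amplification would not rule out such an array. Her denominator could be slightly or severalfold too large.

For each subclone, she should take DNA from the passage used for RNA and run a virus-probed Southern blot, with a noncutter to check for episomes and a single cutter to separate arrangements. Multiplying total copies by the junction bands' fraction of the lane signal estimates the copies in virus-host repeats. Tandem viral copies run at 7.9 kb.

She should then examine about a hundred virus-positive combed fibers by two-color FISH for virus and flank, with a counterstain, retaining fibers that show virus alone. The highest alternating counts should roughly match the blot estimate.

Finally, she should compare fusion transcripts with total E6/E7 RNA. Her calculation describes this locus only if it supplies the RNA and its own copies form the denominator.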